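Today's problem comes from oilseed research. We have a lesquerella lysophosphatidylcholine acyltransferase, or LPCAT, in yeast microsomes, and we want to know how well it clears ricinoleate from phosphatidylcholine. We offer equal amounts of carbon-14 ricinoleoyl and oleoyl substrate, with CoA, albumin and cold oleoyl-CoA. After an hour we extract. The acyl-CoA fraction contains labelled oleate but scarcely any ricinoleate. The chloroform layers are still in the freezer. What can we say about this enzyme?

We can say very little until we fetch those chloroform layers. You see, the yeast brought its own thioesterases, and they attack ricinoleoyl-CoA about five times as fast as oleoyl-CoA. Albumin shelters oleoyl-CoA but does almost nothing for ricinoleoyl-CoA, and our cold pool won't rescue it. The enzyme could favour ricinoleate severalfold and still give this result, because that product ends up as free acid.

So run the chloroform on a thin-layer plate and count free ricinoleic and oleic acids separately. Add each to its acyl-CoA counts, making sure those include the albumin precipitate, where most acyl-CoA sits. Subtract the same sum for empty-vector microsomes and divide by specific radioactivity. Now you can compare the two.

Could a phospholipase have made that free acid? To find out, repeat with DTNB, a CoA scavenger, in excess over free thiols. Both products should drop to traces if release needs CoA. Leaving CoA out only halves release, because thioesterases free more from the cold pool. Even then we are inferring the intermediate, so check that empty-vector microsomes hydrolyse added ricinoleoyl-CoA.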